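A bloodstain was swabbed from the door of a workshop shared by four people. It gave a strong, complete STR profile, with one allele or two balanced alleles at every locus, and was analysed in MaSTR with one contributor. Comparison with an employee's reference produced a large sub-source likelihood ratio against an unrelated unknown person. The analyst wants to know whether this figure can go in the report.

Start with how the peaks arise. Each donor supplies a genotype at every locus, and the model gives each donor a position. Let LR(i,l) be the likelihood ratio with the employee in position i at locus l.

A real donor keeps one position throughout, so, treating loci as independent, the evidence for position i is Πₗ LR(i,l). With N unrelated unknowns, each position is equally likely beforehand, which gives

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l).

MaSTR has labelled this "sub-sub-source". Its "sub-source" Simple LR multiplies locus results without following position. In mixtures that can inflate the answer, probably because different components fit at different loci, and an extra modelled contributor can lift non-donors above 1.

That discrepancy requires at least two positions. This stain has a strong profile with no more than two balanced alleles per locus, and it was modelled with N = 1. The sum therefore has a single term:

Overall LR = Πₗ LR(1,l).

This is the ordinary product across loci, which is also what the Simple LR gives. The number of people using the door does not enter it. The analyst can report the figure as usual.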